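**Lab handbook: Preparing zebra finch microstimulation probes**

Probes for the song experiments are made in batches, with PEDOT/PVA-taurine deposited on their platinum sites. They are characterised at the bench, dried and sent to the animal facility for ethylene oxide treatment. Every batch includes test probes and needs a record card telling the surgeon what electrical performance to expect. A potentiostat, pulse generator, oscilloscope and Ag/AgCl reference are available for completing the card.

The card must show the charge injection limit obtained after sterilisation and rehydration. Expect it to be lower than the fresh value, despite the cool cycle and covalently bound dopant.

1. **Soak new probes for 24 hours in buffered saline.** Record impedance, storage capacity and injection limit, so that each probe has its own hydrated comparison.
2. **Obtain the limit by pulsing.** Use charge-balanced biphasic pulses at a fixed width, such as 100 microseconds per phase. Remove the immediate access voltage from the last voltage of the cathodic phase, since that resistive drop is not polarisation. Increase current until the remainder is −0.6 V against Ag/AgCl. Calculate current × phase width ÷ geometric area.
3. **Dry, sterilise, aerate, fully rehydrate and retest identically.** This step matters most. Never settle for voltammetry alone, because storage capacity can initially seem unaffected when the probe already tolerates less charge per pulse.
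4. **Give some probes only drying and rehydration.** The expected decline rests on little evidence, and these controls help show which treatment contributes.
5. **Complete the card from the sterilised probes.** Average sites within each probe and use those means for expected values and tolerances. Note each after-to-before ratio too, as there is no accepted conversion factor. Repeat the pairing whenever the coating or sterilisation method changes.
6. **Advance test probes into 0.6% agarose at 2–6 mm/s.** Measure while embedded and after withdrawal, expecting little additional change. Compare with the card so that processing losses are not counted as insertion damage.
7. **Examine the coating under a microscope.** A detaching layer can still read well, and surviving agarose does not guarantee surviving implantation. To protect it, choose low-swelling formulations, implant dry and insert only once.
8. **Check polarisation in the bird at the experimental pulse width.** The card describes performance in saline and cannot establish a safe limit in brain.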